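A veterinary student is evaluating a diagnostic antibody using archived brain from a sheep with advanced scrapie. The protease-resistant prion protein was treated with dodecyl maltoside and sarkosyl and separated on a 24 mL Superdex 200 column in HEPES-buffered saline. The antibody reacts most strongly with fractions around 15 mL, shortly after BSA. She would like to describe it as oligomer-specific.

**Question 1. Does the elution position justify her description?**

It does not. In buffer lacking detergent, large prions can emerge near BSA, probably because they adhere to the matrix until the sample's micelles dislodge them. Early and late fractions therefore cannot be treated as a size series. This mechanism is inferred from hamster and mouse material, and results differ among laboratories, so she must test it for sheep.

**Question 2. How should she establish size?**

The gradients in step 4 carry the most weight.

1. Assay fractions from before the void until well past the micelles, labelling them only by volume.
2. Inject the same detergent concentration without protein. Micelles can dominate light scattering, so any peak this blank reproduces cannot supply a protein mass.
3. Rerun with both detergents in the buffer. Movement to roughly 9–13 mL suggests adsorption and need not mean reassembly.
4. Sediment the load and peak through sucrose or iodixanol velocity gradients beside monomer and size standards. Include a gradient with detergent, and match sample density to the top layer to prevent reaggregation at an interface. Small oligomers remain near the top.
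5. Assay before and after 300 kDa ultrafiltration. Heavy loss is only supporting evidence, since membranes also bind protein.
6. Spin samples and standards without a gradient at several forces for a fixed time. Find the force giving each a top-to-bottom supernatant concentration ratio of 0.5. Fit log mass against log force for the standards and extrapolate. Elongation and bound lipid probably make this estimate low.

**Question 3. What should she report?**

Where methods disagree, she should give the sedimentation bound, with source, stage and standards. Until then, "size undetermined, probably large multimers" is appropriate. Protease-resistant particles from late-disease brain mostly measure hundreds of kilodaltons to megadaltons, depending on the laboratory, though a minority could be small. For early-infection or freshly amplified samples, where small oligomers can predominate, she should write only "size undetermined".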